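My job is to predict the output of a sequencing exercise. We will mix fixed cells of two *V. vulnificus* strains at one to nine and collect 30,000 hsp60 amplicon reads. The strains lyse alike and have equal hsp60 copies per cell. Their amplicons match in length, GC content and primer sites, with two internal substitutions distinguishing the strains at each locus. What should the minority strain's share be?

I'm reading proportions from a copied mixture, which goes wrong when one member yields more product per cell than another. Cloning very strong promoters is an extreme case, since most variants may never form colonies. And among mixed vibrios, this species and *V. cholerae* tend to be overrepresented in hsp60 reads, roughly doubling from a 10% share, perhaps through primer affinity and their two gene copies.

But an advantage requires a difference. These strains release the same number of templates, offer the primers the same sites, and give nearly identical products. Whatever boosts one boosts the other and cancels from the fraction. I'll sum both loci within each strain, use the read shares directly, and predict about 10%, or 3,000 reads.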